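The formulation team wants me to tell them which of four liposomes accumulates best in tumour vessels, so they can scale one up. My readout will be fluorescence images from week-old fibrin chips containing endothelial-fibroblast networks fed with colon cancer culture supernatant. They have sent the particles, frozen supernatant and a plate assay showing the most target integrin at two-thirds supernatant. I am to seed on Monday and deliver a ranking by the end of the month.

An accumulation image arises in two stages: flow carries liposomes into a vessel, and then some bind or escape through its wall. A dark branch could therefore mean poor targeting or no delivery. At half or two-thirds supernatant I would get plenty of integrin in badly deformed networks, and my ranking might just record which chips happened to be open.

So the culture comes first. I'll use one volume of supernatant to two of fresh medium, beginning 48 hours after seeding. That proportion is tied to removing VEGF and FGF supplements at 24 hours, which I'll also do in controls, leaving the remaining additives at normal final strength.

Monday's seeding becomes a pilot, because the limit has little behind it beyond observations with a single line. I'll include a more dilute feed and medium incubated without cells. Unconditioned vessels can also perfuse with both factors retained, so each feed gets tested on both schedules.

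At 168 hours I want winding vessels, roughly half again as wide as controls, that dependably admit 70 kDa dextran throughout. That fixes my recipe. Every ranking chip must then pass the dextran check before receiving liposomes.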